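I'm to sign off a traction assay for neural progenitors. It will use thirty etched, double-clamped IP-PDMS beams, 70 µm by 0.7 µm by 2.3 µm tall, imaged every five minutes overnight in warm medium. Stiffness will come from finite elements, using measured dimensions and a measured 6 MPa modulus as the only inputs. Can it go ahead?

The inputs are measured, but the spring itself never is. Shape and material don't fix the stiffness of something tied down at both ends: a taut cord and a slack one can share both. If shrinkage leaves these beams taut, which is plausible but unproven, our model can't know.

For this design, finite elements without prestress come out about threefold below the wet stiffness, and the bending formula about eightfold. The threefold gap applies at loads near 1 nN, and using that simulated stiffness throughout would credit the progenitors with about a third of their strength. Could I settle for a quick dry measurement? No, because simply submerging the beams makes them about six times softer.

I'll hold off until we have lateral AFM curves at midspan in liquid, covering the cells' range of deflection. I'll repeat them after a night in warm medium, expecting little change. Those curves will set the forces, with no adjustment from the simulation.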